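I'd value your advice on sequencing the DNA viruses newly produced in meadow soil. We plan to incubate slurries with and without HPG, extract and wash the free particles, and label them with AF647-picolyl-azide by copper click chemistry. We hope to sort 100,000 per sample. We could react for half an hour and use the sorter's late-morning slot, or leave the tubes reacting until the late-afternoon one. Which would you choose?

Think first about how faint each target will be. Recovering a barely visible object depends on the gap between its own light and the background, and a preparation that is ample for bigger objects may leave no gap at all. Your virions carry little protein, and soil debris may add fluorescence. A quick click could leave you choosing between a strict gate that loses new viruses and a loose one that admits old ones.

I would plan for the afternoon, provided you set up the chemistry for it. With coastal viruses, six oxygen-free hours in very dilute dye can widen that gap, and the DNA remains usable for sequencing. Keeping air out preserves the active Cu(I), while low dye probably reduces stray binding. I can't promise that soil extracts will behave alike.

Purge all solutions with argon, then make up 250 µL reactions at 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM ascorbate and 0.1 µM dye. Incubate them closed and dark at room temperature. On the first run, give portions of both extracts just 30 minutes, and compare separation at fixed settings. Unless those portions resolve well, stay with six hours.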